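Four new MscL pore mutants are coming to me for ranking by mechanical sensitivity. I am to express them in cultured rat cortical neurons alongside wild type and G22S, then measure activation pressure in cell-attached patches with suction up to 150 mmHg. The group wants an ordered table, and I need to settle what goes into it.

One averaged onset per patch could fail even on my controls. Wild type and G22S practically tie for partial responses, the little bursts of current, although being so near my suction ceiling could squeeze that comparison. They stand some 50 mmHg apart, with G22S lower, for full responses, which are bigger, cleaner and end sharply on release.

I can't assume the new mutants follow suit. I'll start with about ten identical ramps on a few patches each, plotting shape and threshold against cycle. The idea that partial responses give way to full ones rests on casual observation, but later sweeps are cheap to keep.

I'll score coded traces, count each cell once, and list patches that never respond fully, allowing for fewer usable cells. Excised patches will be my cross-check, with G22S expected to agree within about 10 mmHg. If thresholds keep sliding, I'll match cycle numbers.

Picking a mutant to drive spikes would take a separate comparison of partial responses and firing. This table will be ordered by full threshold.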